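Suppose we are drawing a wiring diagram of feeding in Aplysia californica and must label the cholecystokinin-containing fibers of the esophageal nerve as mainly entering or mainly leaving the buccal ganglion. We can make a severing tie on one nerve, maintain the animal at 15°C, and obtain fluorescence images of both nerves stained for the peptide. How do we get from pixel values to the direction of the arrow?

Mean brightness depends on the peptide present and on a factor set by staining and imaging. Processing both nerves together at identical settings makes that factor approximately equal, so division removes it:

G = ganglion-side mean / mean of the matching intact stretch

P = gut-side mean / mean of the matching intact stretch

A value near one means no change. Each severed axon keeps its connection to the cell body on only one side, so one might expect arriving peptide to raise that side's ratio. Here, however, no buildup is detectable, and a test for ratios above one leaves the arrow undecided.

The information lies in the disconnected segment, which fades by three days. Fix then, as bench experience indicates no change after one day and erratic results after two.

It follows that G below one with P near one, the pattern for this peptide and nerve, places most of the cell bodies toward the gut. A mean can still conceal a minority of central fibers. Confirm by backfilling toward the gut and finding cell bodies with both tracer and peptide, then draw the main arrow from gut to ganglion.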